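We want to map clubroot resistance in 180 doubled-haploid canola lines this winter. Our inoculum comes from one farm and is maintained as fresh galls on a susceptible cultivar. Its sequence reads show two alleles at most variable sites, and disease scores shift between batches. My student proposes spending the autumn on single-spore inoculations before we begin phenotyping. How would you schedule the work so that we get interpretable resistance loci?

Secure uniform inoculum first, because mixed races can obscure resistance loci. Single spores mostly fail, so start each isolate from the entire contents of one infected root cell. These usually establish and, despite the thousands of spores, usually come out nearly pure. Digest fresh galls, choose intact cells, rinse off all loose spores, and release each cell's contents onto its own pot of susceptible seedlings. Harvest after five weeks and sequence to about 40×. Map with an isolate that shows about 1% mixed SNPs or less and distinguishes your two parents.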